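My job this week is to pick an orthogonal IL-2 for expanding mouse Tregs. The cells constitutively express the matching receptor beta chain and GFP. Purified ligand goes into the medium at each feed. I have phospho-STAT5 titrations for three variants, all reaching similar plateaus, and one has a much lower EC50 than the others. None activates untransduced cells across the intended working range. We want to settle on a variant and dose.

These curves come from adding free protein to cells whose receptors have already reached the surface, then measuring the response at each concentration. Do they describe the way we will use it?

I would doubt them if the ligand were constitutively fused to its receptor. In that arrangement, a potent variant can sit near the starved baseline while a weak one sustains signaling, possibly because engagement begins soon after synthesis. But our cells make only the receptor, and we pipette the ligand into the medium. The titration matches our application, so the usual ranking applies.

I'll take the variant with the lowest EC50 and start at the lowest concentration that reaches the plateau while leaving untransduced cells quiet. I'll bracket that with threefold lower and higher doses, alongside no-cytokine and native IL-2 controls. Viable counts, GFP fraction and Foxp3 staining over our normal feeding schedule will confirm the dose. There is no reason here to favor a weaker variant, which would simply take more protein.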